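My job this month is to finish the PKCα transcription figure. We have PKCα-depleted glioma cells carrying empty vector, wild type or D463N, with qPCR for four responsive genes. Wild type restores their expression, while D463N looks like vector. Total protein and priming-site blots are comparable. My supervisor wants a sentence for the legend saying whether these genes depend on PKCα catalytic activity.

Writing "activity is required" today would blame catalysis for everything D463N has lost. Although primed, it binds ATP over 1,000-fold more weakly than wild type. D463H is just as inactive, loses only about 100-fold, and can mimic or exaggerate wild-type behavior.

Could that gap matter in a cell? Occupancy is roughly [ATP]/([ATP] + Kd). Assuming 2 mM ATP and a wild-type Kd of 5 µM, I get 80% for a 100-fold loss and 29% for a 1,000-fold loss. That is a plausible explanation, though unproven.

My priority is therefore to add D463H and rerun the qPCR with all four constructs at matched protein levels. I will also titrate ATP and ADP against the purified proteins and see which mutant follows wild-type turnover after PMA.

If D463H restores the genes, they can respond without catalysis, though I must look for overshoot at endogenous expression in case it bypasses the normal route. If both fail despite one being normally regulated, I will seek confirmation by acute inhibition. Not every lab sees the same pattern, so I need to verify it in our line.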